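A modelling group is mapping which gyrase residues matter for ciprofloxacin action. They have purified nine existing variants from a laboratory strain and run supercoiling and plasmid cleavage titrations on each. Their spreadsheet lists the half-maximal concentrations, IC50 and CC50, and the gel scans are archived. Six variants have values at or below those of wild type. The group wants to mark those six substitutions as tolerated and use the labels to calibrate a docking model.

Cleavage bands arise when drug traps enzyme on cut DNA, adding to background breaks. At concentration c, with Hill slope h, cleavage = baseline + A × c^h/(CC50^h + c^h). Setting c = CC50 gives baseline + A/2, however tiny A is. Catalysis can also be blocked with little trapping, so both midpoints can look sensitive in a resistant enzyme.

Before labelling anything, refit saturating titrations as percentages of input DNA, using each enzyme's own baseline. With enzyme amounts matched and activity confirmed, calculate A(variant)/A(wild type). Mark substitutions as tolerated only when both plateau and potency survive.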